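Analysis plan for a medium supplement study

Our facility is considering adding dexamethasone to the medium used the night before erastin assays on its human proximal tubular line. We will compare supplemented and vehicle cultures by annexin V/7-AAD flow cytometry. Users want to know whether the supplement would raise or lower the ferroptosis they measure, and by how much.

**Primary comparisons.** We will estimate two effects, one after 16 h and one after 24 h of 5 µM erastin. Each is the percentage of dead cells with dexamethasone minus that with vehicle from the same plating and hour. Dexamethasone is known to make this difference positive at 16 h and negative at 24 h in a line of this type. Either reading alone would therefore risk misleading users, and their average could suggest no effect.

**Material.** Three independent platings will receive a fixed 16 h pretreatment with 1 µM steroid or vehicle. Both harvests will include no-erastin controls. We will attribute death to ferroptosis only after rescue by 1 µM ferrostatin-1 and, in other wells, 50 µM deferoxamine.

**Follow-up.** We will verify that the harvests capture the onset of killing and extensive vehicle death. If there is no reversal, we will add one harvest, placed earlier for protection alone and later for any other pattern.

**Reporting.** The notice to users will give the direction and size beside each exposure time tested.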